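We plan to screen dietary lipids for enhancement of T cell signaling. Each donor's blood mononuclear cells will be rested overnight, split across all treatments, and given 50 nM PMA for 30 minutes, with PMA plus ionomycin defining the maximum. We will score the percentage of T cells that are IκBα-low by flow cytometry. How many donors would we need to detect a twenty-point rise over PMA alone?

Donor variation is the usual concern, but splitting every sample across treatments largely handles it. I would look instead at the assumption that half of a two-part stimulus gives a partial response. Such recipes are worked out for finished outputs that need several pathways, and an early step in one pathway may be switched on everywhere by a single ingredient.

Your pair comes from cytokine production, whereas IκBα loss is an early event, which PMA probably drives through protein kinase C and IκB kinase. If the baseline already recruits every cell, a real enhancer will look inactive however many donors you enroll.

That is what you should expect. At 50 nM for 30 minutes, PMA alone activates NF-κB in essentially all T and B cells, though not robustly in monocytes. Before calculating sample size, titrate PMA downward, keeping vehicle and 50 nM as your reference points. Stain for phospho-p65 as well, and look for it to rise as IκBα falls. Choose a dose that gives a reproducibly intermediate T cell response, and estimate donor numbers from the variation in paired differences at that dose.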